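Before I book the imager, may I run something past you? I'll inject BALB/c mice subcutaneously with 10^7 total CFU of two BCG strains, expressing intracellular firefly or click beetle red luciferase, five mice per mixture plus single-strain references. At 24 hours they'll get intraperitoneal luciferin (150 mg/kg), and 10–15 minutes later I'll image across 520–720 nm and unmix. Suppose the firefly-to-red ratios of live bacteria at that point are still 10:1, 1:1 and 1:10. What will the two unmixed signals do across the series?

Let's draw the inputs first. With the total fixed, the firefly strain makes up about 91%, 50% and 9% of the bacteria, and the red strain does the reverse.

Could one enzyme steal the other's luciferin? They sit in separate cells, so they would have to drain the shared extracellular pool. We are giving roughly 3 mg per mouse, around ten micromoles, and a small inoculum with slow-turnover enzymes consumes a negligible fraction. Uptake may limit each bacterium's brightness, but that shouldn't depend on its neighbour's reporter. Separate cells also rule out energy transfer between the enzymes.

Spectral overlap deserves more attention. Firefly emission shifts redwards at body temperature, towards the click beetle peak near 615 nm, and haemoglobin removes green light. In deep tissue that could defeat unmixing. Under thin, unpigmented skin, however, firefly should retain a shorter-wavelength shoulder that distinguishes it, and our single-strain mice capture both effects if we use them for the reference spectra. Residual error matters mainly at the extremes: at equal brightness, misassigning 5% of the majority signal inflates the minority by about half.

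So we expect the unmixed signals to move in opposite directions and track their strains. From 10:1 through 1:1 to 1:10, firefly should fall to roughly 0.55 and then 0.1 of its first value, while red rises roughly 5.5-fold and then tenfold over its first value. The minority signals will be least accurate, possibly compressing that range. Because brightness per bacterium differs, the 1:1 signals needn't be equal, so we normalise each to its single-strain reference.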